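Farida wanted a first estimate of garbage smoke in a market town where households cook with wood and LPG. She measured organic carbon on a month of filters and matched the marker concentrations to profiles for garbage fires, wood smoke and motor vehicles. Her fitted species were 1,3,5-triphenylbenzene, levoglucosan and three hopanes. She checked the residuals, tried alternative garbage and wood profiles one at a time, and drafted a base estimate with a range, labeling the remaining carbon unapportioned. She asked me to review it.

Her approach is sound. With LPG in local use, I considered whether she needed a gas combustion profile. Omitting one causes trouble when a chemical mass balance fits species that gas supplies in quantity, particularly polycyclic aromatic hydrocarbons such as benzo[ghi]perylene. The solver then raises garbage burning to cover them, bringing in far more carbon than the gas emitted, and triphenylbenzene alone cannot hold it back.

Farida's fitting list contains none of those shared species. Triphenylbenzene comes mainly from burning plastics, levoglucosan from burning cellulose, and hopanes here from engine oil. LPG stoves explain little of any of them, so there is no gas signal for garbage to absorb. The small amount of carbon from those stoves simply stays in her unapportioned remainder.

Her estimate does depend heavily on the ratio of triphenylbenzene to organic carbon in the garbage profile, and her profile swaps already address that. I recommended that she keep the three sources and submit the estimate and range as drafted.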